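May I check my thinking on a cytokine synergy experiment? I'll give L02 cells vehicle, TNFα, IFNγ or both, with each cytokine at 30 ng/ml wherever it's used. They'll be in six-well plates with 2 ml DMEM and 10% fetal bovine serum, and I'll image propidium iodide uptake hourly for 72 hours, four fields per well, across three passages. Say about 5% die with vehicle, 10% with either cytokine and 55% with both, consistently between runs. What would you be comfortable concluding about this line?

I'll start with what independent action would predict. Survival is 95% with vehicle and 90% with either cytokine, so together I'd expect 0.90 × 0.90 / 0.95, or about 85% survival. That is 15% death against your observed 55%, a gap of forty percentage points.

Could the counting create that gap? Dead cells can detach, and IFNγ can slow proliferation, which changes the denominator. But turning 15% into 55% requires roughly a sevenfold distortion in the ratio of dead to live cells, beyond what the single treatments predict. That seems unlikely, and the hourly images will show whether dead cells really accumulate. I also wonder about exhausting 2 ml of medium over 72 hours, but the vehicle wells should be at least as crowded and remain 95% viable. Medium condition might influence sensitivity, but it is a poor explanation for death specific to the combination.

Then I think about what these cells represent. L02, also called HL-7702, was described as a normal human liver line but is recognised as a HeLa derivative. That leaves the comparison between your wells intact, although it matters greatly if you go on to describe the result as a hepatocyte response. I'd check your stock by STR profiling and use authenticated liver cells for any such claim.

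I'd be comfortable concluding that TNFα and IFNγ, at 30 ng/ml each, synergistically kill this line over 72 hours under your culture conditions, in the sense of far exceeding independent action, while either alone has little effect. I wouldn't yet name the death pathway, because propidium iodide reports loss of membrane integrity, which occurs in late apoptosis as well as in lytic forms of death.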